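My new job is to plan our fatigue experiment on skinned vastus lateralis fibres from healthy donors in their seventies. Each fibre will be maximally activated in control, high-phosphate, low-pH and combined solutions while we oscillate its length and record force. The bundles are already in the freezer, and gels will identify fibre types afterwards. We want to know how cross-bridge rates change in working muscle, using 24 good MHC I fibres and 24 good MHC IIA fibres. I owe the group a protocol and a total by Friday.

The main decision is to run both types at 37°C with only a small surplus. If I extrapolated from the reputed heat fragility of fast fibres, I would expect most to fail and could overestimate losses tenfold. Damage probably depends strongly on attachment and imposed movement, and with the handling below both types tolerate about three minutes of activation. Cooling could even reverse the combined effect of phosphate and acid on IIA kinetics.

1. I will fix both ends with dye-marked glutaraldehyde, 1–2 mm apart, and put fresh T-clips on the fixed regions.
2. My solutions will include 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol.
3. I will set sarcomeres to 2.65 µm, activate maximally at 15°C, relax, and reset their length.
4. I will warm to 37°C in relaxing solution over 1–2 minutes, rezero force, and pass through low-EGTA pre-activating solution.
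5. After recording plateau tensions in random solution order, I will repeat that order without relaxing, oscillating by 0.05% of fibre length at 3–200 Hz for about 40 seconds each.
6. I will fit Y(ω) = A(iω/α)^k − Biω/(2πb + iω) + Ciω/(2πc + iω), with angular frequency ω and α = 1/s. A and k describe structural viscoelasticity, B and C are cross-bridge magnitudes, and 2πb and 2πc are force-production and detachment rates.
7. I will compare tension before and after every sweep, excluding losses over 10% and poor fits.

I expect about 5% exclusions and will allow 12%. Assuming 35% MHC I, 55% IIA and 10% hybrids until our gels arrive, slow fibres set the total: 24/(0.88 × 0.35) comes to 78.

These expectations rest on limited experience and may omit preparation breakages, which I will log separately. I will adopt every precaution and compare tension loss across types and solutions. If exclusions clearly exceed 12%, I will inspect fixation and handling before considering cooling.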